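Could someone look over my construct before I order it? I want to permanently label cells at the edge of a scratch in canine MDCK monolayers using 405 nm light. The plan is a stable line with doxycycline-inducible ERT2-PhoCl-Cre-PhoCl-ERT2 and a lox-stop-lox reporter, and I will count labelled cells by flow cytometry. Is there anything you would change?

Your Cre needs two cleavages to get free. PhoCl separation is incomplete, which may explain why flanked constructs can photoconvert without recombining in stable, inducible lines. Order Cre-PhoCl-ERT2-ERT2 instead, with full-length Cre, nothing on its N-terminus, and about seven glycine-serine residues between the ERT2 domains. One cut then sheds both cytoplasmic anchors. Some dark leak will remain, so start with only 2-10 nM doxycycline for 24 hours, wash, and illuminate promptly. Evidence across cell types is thin, so compare reporter switching in lit and unlit monolayers five to six days later.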